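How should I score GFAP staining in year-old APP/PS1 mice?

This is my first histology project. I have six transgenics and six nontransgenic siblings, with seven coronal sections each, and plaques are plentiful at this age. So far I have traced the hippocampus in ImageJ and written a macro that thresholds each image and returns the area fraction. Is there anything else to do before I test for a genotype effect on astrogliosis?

Yes, have your macro measure how much area lies in large clumps. Your current number blends plaque-centered astrocytes with distant ones that may have lost GFAP, so it can suggest less gliosis in transgenics that are full of reactive foci.

Keep the threshold constant and feed the existing mask to Analyze Particles, accepting any shape from 1400 µm² upward. Don't use watershed, which breaks clumps apart, or fill holes, which inflates them. Try the cutoff on a few images and commit to it before testing. Some control signal will survive, but sprawling control networks mean the settings need work.

Add up each animal's retained area, divide by its summed traced area, and multiply by 100. Report this clustered coverage beside total coverage, including separately for dentate gyrus, CA and stratum lacunosum-moleculare. Both measures and regions can disagree. Account for litter and multiple comparisons.

Not every lab finds this divergence, and most report higher totals. Look at your own overlays and rerun with nearby settings before trusting either direction.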